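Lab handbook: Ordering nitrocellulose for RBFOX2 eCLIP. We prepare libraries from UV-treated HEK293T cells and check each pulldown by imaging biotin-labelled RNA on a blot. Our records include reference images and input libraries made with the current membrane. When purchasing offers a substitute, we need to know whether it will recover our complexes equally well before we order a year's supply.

1. Blot matched UV and no-UV pulldowns onto both products, because even low-contamination nitrocellulose can retain extra uncrosslinked RNA.
2. Quantify the cutting window at one unsaturated exposure, subtracting local background, so that lanes are comparable.
3. Calculate no-UV/UV, since brightness alone overstates complexes. Expect about 0.1 and investigate above 0.2, treating both as provisional guides.
4. Screen inputs for foreign reads, because contamination is a separate fault.
5. Before refusing a substitute, compare input-normalized enrichments across products against replicate agreement, because visible retention usually leaves them largely intact.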